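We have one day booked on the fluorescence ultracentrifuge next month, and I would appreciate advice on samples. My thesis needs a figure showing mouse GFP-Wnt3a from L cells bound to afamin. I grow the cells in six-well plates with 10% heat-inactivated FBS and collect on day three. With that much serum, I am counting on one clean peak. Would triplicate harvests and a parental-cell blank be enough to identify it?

Change the serum before you spend rotor positions on replicates. Routine inactivation at 56 °C seems to harm afamin, so all three harvests would probably show a weak complex peak at 7 S, with most Wnt3a sedimenting faster.

Get an untreated bottle and heat part of it yourself. Set up wells with untreated FBS, heated FBS, heated FBS plus purified afamin, and afamin-immunodepleted FBS. Keep your blank to identify the 4.2 S background. Use low-fluorescence medium, load it without detergent or concentration, and run at 42,000 rpm and 20 °C. Fit c(s), convert to s20,w using measured density and viscosity, and compare each region's share of the area. Loss at 7.0 S on depletion, together with rescue in the supplemented sample, identifies your complex.

Leave room in the figure for high-molecular-weight Wnt3a, which will be roughly half the signal even in untreated FBS. It does not mean that the preparation failed. As far as is known, it still signals, and binding partners such as the Frizzled8 cysteine-rich domain can dissociate it.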